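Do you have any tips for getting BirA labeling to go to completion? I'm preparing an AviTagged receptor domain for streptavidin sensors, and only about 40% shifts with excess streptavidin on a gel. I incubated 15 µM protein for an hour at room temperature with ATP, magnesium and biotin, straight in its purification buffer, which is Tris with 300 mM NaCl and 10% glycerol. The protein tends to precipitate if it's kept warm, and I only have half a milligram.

Your buffer is the likeliest problem, since both NaCl and glycerol inhibit BirA. An hour is also short for 15 µM substrate. You can relabel the same material:

1. Use a spin desalting column to exchange about 25 µg into 50 mM Tris, pH 8, with 50 mM NaCl or less and no glycerol. Check that it stays soluble before committing the rest.
2. Add 5 mM fresh, neutralized ATP, 5 to 10 mM MgCl2, 150 µM biotin and about 1 µM BirA. Substrate labels faster at 40 µM, but I wouldn't risk concentrating yours.
3. Incubate overnight at 4 °C.
4. Repeat the gel shift, adding streptavidin after the boiled sample has cooled. Aim for about 90%, and add fresh BirA and ATP for another night if it falls short.
5. Scale up, then remove free biotin by SEC or two desalting passes into storage buffer, since it competes for the sensors.

If the protein needs salt, keep 150 mM and double the BirA. If labeling still stalls, try a control AviTag protein. Poor control labeling points to the enzyme or ATP, while good labeling suggests your tag is clipped or buried, which intact mass can help distinguish.

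Even 40% is usually enough for streptavidin sensors. Unlabeled protein washes away, so you can simply remove the free biotin and load a little longer.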